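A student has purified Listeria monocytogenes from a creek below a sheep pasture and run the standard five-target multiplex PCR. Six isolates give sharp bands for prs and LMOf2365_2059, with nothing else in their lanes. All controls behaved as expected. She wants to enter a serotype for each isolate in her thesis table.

Marker genes can come and go while antigens stay unchanged. Three routes therefore give these bands: ordinary 1/2b, 3b or 7; 4b without LMOf2365_1900, as in ST782; and 1/2a that lost lmo0737 and gained LMOf2365_2059. Both exceptions occur in surface water. Because every route leaves identical target content, repeating the PCR cannot separate them. She should therefore sequence all six and identify their clones by core-genome clustering with references of known serotype, or obtain full O and H serology. Until then, her table should read "PCR profile IIb, serotype unconfirmed."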